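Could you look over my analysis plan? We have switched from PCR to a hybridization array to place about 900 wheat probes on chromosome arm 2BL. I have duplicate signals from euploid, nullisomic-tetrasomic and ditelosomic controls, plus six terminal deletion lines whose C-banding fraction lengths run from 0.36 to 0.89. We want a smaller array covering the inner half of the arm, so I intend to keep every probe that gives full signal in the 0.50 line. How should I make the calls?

Your selection rests on one line whose structure is known only from banding. A broken chromosome can carry a reattached distal piece too small to see, and probes on that piece would give full signal. They would go onto your new array despite belonging near the tip. Duplicates would agree, and a single distal control probe would probably miss the piece. Your other lines let you check for this.

1. Keep probes that the controls assign to 2BL. Use each probe's euploid and nullisomic signals to define present and absent, and leave ambiguous values unscored.

2. Make a table with probes as rows and all six lines as columns, from most to least deleted. You need at least two independent lines broken beyond 0.50, one of them close to it. Obtain more if your panel lacks these.

3. Check for nesting. Once a probe appears along a row, it should stay present in every later column.

4. Reorder the columns to minimize violations. Published fraction lengths are provisional, so close breakpoints may swap. Confirm which lines really break beyond your boundary.

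5. Accept a probe as proximal only if it is present in the 0.50 line and all less deleted lines. Call it distal if that line lacks it and the rest of the row is consistent.

6. Examine probes present at 0.50 but missing from less deleted lines. Retest isolated cases by PCR. If many share the same exception, give them their own bin as a probable retained fragment and position them using the other lines. The 0.36 line cannot settle this, since absence there just mimics a location between 0.36 and 0.50.

7. Before ordering the array, compare the accepted probes with the genome assembly and their homoeologous positions on 2A and 2D.

Your line may well be a simple deletion, but step 5 is what protects the design if it is not.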